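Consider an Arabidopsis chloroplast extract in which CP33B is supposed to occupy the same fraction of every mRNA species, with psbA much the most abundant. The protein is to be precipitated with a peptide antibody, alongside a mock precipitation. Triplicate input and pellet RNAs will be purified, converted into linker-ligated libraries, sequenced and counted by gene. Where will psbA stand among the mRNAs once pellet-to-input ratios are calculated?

The important detail is that each transcript's pellet count is divided by its own input count. If CP33B occupies the same fraction of every mRNA, the pellet receives the same fraction of each. Thus psbA will dominate the mRNA reads in both libraries, and its abundance will cancel in the ratio.

Could library preparation create an apparent preference? Ligation, reverse transcription, size selection and PCR do favour some RNAs, but a sequence captured three times as efficiently in the pellet library gains about the same advantage in the input. To move psbA, its bias would have to differ substantially between the two. Both RNAs come from the same extract and are purified and processed alike, so there is little reason to expect that.

Consequently, psbA will sit among the other mRNAs, with a ratio of about 1 relative to the typical mRNA. All should be recovered above the mock, and their exact ranking will reflect noise, with sparsely counted genes scattering most.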